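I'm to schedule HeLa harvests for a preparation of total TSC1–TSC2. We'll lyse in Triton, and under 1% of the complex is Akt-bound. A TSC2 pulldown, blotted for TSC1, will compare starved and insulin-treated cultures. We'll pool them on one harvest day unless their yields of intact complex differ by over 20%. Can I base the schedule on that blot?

This readout merges subpopulations, and mixtures can misrepresent their members. A catalogue of unstable yeast transcripts similarly yields an average profile unlike that of its confirmed entries, possibly through misclassification. Here, insulin could halve TSC1 in Akt-bound complexes unnoticed, and testing that would require subunit ratios from an Akt pulldown.

But my decision concerns total yield. That hidden change amounts to 0.5% or less, and even losing the entire bound pool couldn't approach 20%. The average is exactly the quantity I need. I'll pull down TSC2 from equal amounts of lysate, compare TSC1, and book one harvest if the yields agree within our limit.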